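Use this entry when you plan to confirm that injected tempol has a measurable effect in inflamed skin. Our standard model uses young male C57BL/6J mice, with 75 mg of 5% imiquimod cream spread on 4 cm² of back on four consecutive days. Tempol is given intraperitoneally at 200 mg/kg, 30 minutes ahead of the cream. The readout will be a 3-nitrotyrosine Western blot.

1. Schedule collection about 30 minutes after a dose. The signal is down by then but returns to diseased levels by 24 hours, so next-day skin can look untreated even when macrophage influx and discomfort are reduced.
2. Inject diseased controls with saline on the same timetable, and match time since cream, so that only the drug differs.
3. Stagger the injections and snap-freeze each sample on removal. This keeps the interval equal across mice.
4. Extract protein in 50 mM Tris pH 6.8, 10% glycerol and 2% SDS, with protease and phosphatase inhibitors to preserve it.
5. Run 50 µg, transfer to PVDF, and block in 5% skimmed milk to limit background.
6. Detect with clone 39B6 (1:500, overnight at 4°C), anti-mouse IgG (1:2000) and chemiluminescence.
7. Measure the whole lane, since many proteins carry the modification, and divide by GAPDH to correct for loading. Record a fall against saline as a tempol-induced reduction in blot signal at 30 minutes.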